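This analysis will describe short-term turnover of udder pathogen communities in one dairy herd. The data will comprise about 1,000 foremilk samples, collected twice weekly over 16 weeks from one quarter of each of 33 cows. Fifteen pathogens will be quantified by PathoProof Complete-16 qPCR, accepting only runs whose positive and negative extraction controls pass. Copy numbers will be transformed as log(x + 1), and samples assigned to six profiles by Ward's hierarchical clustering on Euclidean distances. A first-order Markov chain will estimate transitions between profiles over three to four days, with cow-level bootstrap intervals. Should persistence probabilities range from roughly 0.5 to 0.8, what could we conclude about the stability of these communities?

Between samples, a bacterium in the quarter faces roughly six to eight milkings, along with neutrophils and antimicrobial proteins. To be detected again, its population must multiply, adhere or be replenished from the teat skin or surroundings. Dead cells also register by qPCR, but milking flushes them out, so residual DNA is more likely to extend an episode slightly than to explain persistence throughout the herd. Repeated detection reasonably indicates continued carriage or exposure, though foremilk cannot distinguish teat canal colonisation from gland infection.

The state definitions also matter. A minor species can disappear without changing the profile, while a borderline sample can switch profiles with little biological change. However, on a log(x + 1) scale, gaining or losing an abundant organism moves a sample a long way, so major changes should usually register. To overturn a broad description of turnover, most switches would have to be small boundary crossings. Repeating the analysis with five and seven clusters would check this, and is more likely to shift individual probabilities than the overall picture.

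Persistence of 0.5 to 0.8 means that 20–50% of quarters in a given profile leave it by the next sampling. Mean residence is 3.5 days divided by one minus persistence, or roughly 7 to 18 days.

The supported conclusion is that pathogen profiles in this herd are moderately stable over a few days but commonly turn over within weeks, with some more persistent than others. Each probability should be reported beside that profile's overall frequency, which is its chance baseline, and described as profile persistence rather than infection duration.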